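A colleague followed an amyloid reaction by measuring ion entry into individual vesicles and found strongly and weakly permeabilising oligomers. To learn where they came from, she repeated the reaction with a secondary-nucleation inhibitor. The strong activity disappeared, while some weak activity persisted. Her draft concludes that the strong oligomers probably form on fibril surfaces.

Even “probably” goes too far. Surface blocking leaves primary nucleation running, so total disappearance raises the possibility that the inhibitor inactivates finished oligomers. The strong population could be primary, and the persistent one secondary.

She should track each from the early lag onwards, seed with about 2% fibrils and try a chemically unrelated inhibitor. A secondary product should accompany fibril growth, dominate after seeding and decline again. Treating preformed aggregates with the original inhibitor tests inactivation. Until these agree, she should write that activity was abolished and its origin is unresolved.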